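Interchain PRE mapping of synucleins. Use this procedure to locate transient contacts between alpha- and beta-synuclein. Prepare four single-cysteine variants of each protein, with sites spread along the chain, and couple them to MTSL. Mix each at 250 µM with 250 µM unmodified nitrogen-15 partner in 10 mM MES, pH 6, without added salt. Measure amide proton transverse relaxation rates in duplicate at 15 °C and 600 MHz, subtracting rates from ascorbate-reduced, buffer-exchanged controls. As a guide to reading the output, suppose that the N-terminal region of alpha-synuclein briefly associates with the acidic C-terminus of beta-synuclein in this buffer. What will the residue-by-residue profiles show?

The spin label and the nitrogen-15 are on different chains, so every enhancement reports an intermolecular approach. Because the effect falls with the sixth power of distance, even a sparsely populated contact within roughly 20 Å can be seen.

That sensitivity raises the question of whether the cysteine and MTSL could create the contact themselves. To do so, they would have to reshape the chain or supply an attraction comparable to the native one. Synucleins are disordered, with no fold for a substitution to disrupt, and MTSL is a small, uncharged addition. The attraction between the lysine-rich alpha N-terminus and the acidic beta C-terminus is spread across many residues and is barely screened in this buffer. One label may alter local amplitudes, but is very unlikely to relocate that interaction. The design also observes each protein in unmodified form, with the label on its partner, so the reciprocal profiles already provide a cross-check.

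With MTSL in the N-terminal region of alpha-synuclein and nitrogen-15 beta-synuclein observed, expect a broad rise in the paramagnetic minus diamagnetic rate across the acidic tail, roughly residues 105–134, with much smaller values over the rest of the chain. Labels in the middle or C-terminus of alpha-synuclein should give weaker effects on that tail.

In the reverse experiment, a label in the beta-synuclein C-terminus should enhance relaxation across the N-terminal region of alpha-synuclein, roughly within the first 40–60 residues. Labels far from the beta tail should give flatter profiles unless other contacts are present. Expect broad humps spanning many residues, with gaps at prolines and overlapped peaks, and little change in peak positions.

Plot the results as a heat map of label position against observed residue. Matching patches in the two labelling directions identify a transient contact between the alpha N-terminus and the beta C-terminus.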